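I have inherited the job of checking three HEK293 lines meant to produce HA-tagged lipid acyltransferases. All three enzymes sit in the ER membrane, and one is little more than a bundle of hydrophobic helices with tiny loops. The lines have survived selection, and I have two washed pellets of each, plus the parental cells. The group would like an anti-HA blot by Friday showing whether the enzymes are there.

The natural first move is to skip boiling and use 37°C. But even that much warmth can make a very hydrophobic protein undetectable, probably by aggregating it. I could get two good bands, perfect tubulin and a falsely empty third lane. So I need unwarmed samples on the first gel.

I'll digest one pellet per line with DNase I before adding SDS, since unheated lysates stay stringy. Next comes an equal volume of room-temperature 2× Laemmli, for a final 2% SDS and 5% β-mercaptoethanol. I'll split immediately and give the halves about 45 minutes, one in the bench rack and one at 37°C. Parental cells get both treatments too. I'll load matched amounts in adjacent wells, take a long exposure, and keep whichever condition shows each enzyme best. Support for this precaution is slim, and cooler may not win every time.

I mustn't warm the whole lysate, because cooling it afterwards may undo nothing. Only if the bench sample is also blank will I turn to immunofluorescence, extraction, transfer, and the construct and its transcript.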